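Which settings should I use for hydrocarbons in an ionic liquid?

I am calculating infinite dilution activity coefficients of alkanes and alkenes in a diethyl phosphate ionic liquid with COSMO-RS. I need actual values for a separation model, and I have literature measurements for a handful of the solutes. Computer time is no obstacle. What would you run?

In these liquids, a costlier level changes the bias without reliably reducing it. Start your hydrocarbons with the cheapest, BP-SVP-AM1, and allow for values about twofold low. BP-TZVP usually underestimates more, while BP-TZVPD-FINE makes alkanes around ten times too large, despite being the best choice for alcohols, ketones and ethers.

Not every lab finds this pattern, so run all three against your literature values on the same ion-pair basis. For each solute family, pick whichever minimizes the root mean square of ln(predicted/measured). A correct ranking can hide a tenfold error.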